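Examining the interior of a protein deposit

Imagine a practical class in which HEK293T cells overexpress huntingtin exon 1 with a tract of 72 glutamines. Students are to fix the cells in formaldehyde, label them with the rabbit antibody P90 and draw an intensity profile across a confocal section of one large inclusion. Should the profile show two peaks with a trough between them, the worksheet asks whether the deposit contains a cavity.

The trough cannot answer that question. In these fixed cells, the mouse antibody PHP9 fills inclusions that P90 merely outlines, for reasons still unexplained. Apply both antibodies to one coverslip, detect them in separate colors and draw both profiles through the inclusion's center. PHP9 signal across the P90 trough shows that the core is neither a cavity nor closed to every antibody, and should be reported as antibody-dependent staining. If PHP9 is weak or has its own trough, leave the core uninterpreted and try another clone or epitope retrieval.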